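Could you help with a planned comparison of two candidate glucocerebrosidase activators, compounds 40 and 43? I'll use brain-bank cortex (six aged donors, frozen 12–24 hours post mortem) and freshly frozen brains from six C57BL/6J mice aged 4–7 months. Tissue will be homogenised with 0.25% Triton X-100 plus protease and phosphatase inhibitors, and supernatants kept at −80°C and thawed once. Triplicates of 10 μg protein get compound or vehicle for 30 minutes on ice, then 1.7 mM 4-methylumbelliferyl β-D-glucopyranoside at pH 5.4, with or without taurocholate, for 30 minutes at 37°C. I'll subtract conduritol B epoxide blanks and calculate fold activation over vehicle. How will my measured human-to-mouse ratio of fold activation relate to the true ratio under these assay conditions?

This assay works best established on promptly handled cells and tissue, and it relies on the enzyme remaining intact, so your 12–24 hour post-mortem delay deserves a look. Glucocerebrosidase normally lives in an acidic, protease-rich compartment and is fairly robust in post-mortem brain and through a single thaw. More importantly, each extract is its own reference. If a donor lost 30% of the active enzyme, compound and vehicle rates would both fall by 30%, leaving fold activation unchanged. To create a false species difference, the delay would have to change how the surviving enzyme responds. Altered lipids or saposin C could do that in principle, but dilution into a common detergent and buffer makes a large effect unlikely.

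The method also assumes that the signal belongs to GBA1, whereas brain contains GBA2 as well. An unresponsive background making up half the signal would turn a twofold activation into 1.5-fold. However, Triton and taurocholate both suppress GBA2, and your conduritol B epoxide blanks subtract what remains, provided you use a GBA1-selective concentration. That should leave little bias.

Your measured human-to-mouse ratio should therefore approximate the true ratio under these conditions, with no substantial shift expected from the post-mortem delay. Calculate it separately for each compound, with and without taurocholate. A clear difference can be read as a real difference between these human cortex and mouse brain extracts, although assigning it to the enzyme's sequence would take a comparison of the purified enzymes.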